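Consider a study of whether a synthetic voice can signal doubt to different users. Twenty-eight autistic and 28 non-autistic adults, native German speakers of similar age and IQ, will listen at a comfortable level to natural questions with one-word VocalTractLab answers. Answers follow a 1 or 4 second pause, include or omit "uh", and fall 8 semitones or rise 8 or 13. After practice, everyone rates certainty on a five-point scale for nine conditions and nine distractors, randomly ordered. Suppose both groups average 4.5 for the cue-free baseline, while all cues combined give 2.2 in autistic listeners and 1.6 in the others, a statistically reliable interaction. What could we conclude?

On each trial, a listener hears a natural question, waits one or four seconds, hears a synthetic word with or without "uh", and chooses a rating. After practice there are only eighteen short items, so attention should hold, and random ordering spreads any adaptation to the voice across conditions.

Poorer hearing or pitch perception in one group could weaken the cues before they are interpreted. However, rises of 8 or 13 semitones are many times ordinary discrimination thresholds, which are typically under a semitone, and neither a four-second silence nor an "uh" requires fine hearing at a comfortable volume. Explaining a 0.6-point gap would take substantial impairment in several members of one group, which nothing here suggests.

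When choosing a number, autistic listeners might instead be more reluctant to use the ends of the scale. A general reluctance should also lower their baseline, yet both groups give 4.5, so this is an unlikely explanation.

The supported conclusion is that the synthetic voice signals doubt to both groups, and that the combined cues lower rated certainty somewhat less in autistic listeners: 2.3 points against 2.9, or about four-fifths as much. Both groups move from clearly certain to the uncertain side of the midpoint. The intermediate conditions can help show which cue contributes to the difference, while extending the finding to human voices would need a separate comparison.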